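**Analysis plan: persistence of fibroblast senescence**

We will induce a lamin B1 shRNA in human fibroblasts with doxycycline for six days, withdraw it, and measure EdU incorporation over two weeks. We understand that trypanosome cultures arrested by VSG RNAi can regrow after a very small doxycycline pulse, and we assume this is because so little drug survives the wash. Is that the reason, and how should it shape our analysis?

Arrest after withdrawal demonstrates persistence only if the knockdown has ended. The trypanosome line does arrest fully at 300 pg/ml and regrow from a few cells after a 12-hour pulse. Reduced carryover is a plausible explanation, but regrowth alone proves neither that mechanism nor an advantage over higher doses. We will therefore titrate from below 300 pg/ml to our routine dose, comparing washed and unwashed wells, and select the lowest fully arresting concentration. Because senescence itself lowers lamin B1, we will assay the shRNA directly, and score persistence only where it has returned to baseline.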